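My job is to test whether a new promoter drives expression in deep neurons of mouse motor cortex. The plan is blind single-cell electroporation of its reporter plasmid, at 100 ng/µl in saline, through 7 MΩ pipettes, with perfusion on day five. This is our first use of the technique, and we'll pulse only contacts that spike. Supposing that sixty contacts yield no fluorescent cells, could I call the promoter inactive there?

The obvious objection is that a blind pipette might miss neurons altogether, but the spikes dispose of that.

What they can't vouch for is anything after the pulse. I'm checking the cell while it's intact, then making it permeable in a fluid meant for its exterior. A cell in that state has little control over what enters, and might be harmed by surroundings it normally tolerates. Every check made beforehand would still look fine.

My fluid is saline, and in mouse cortex that can abolish plasmid labelling while leaving cell detection normal. The evidence comes from one laboratory, and the proposed explanation, that sodium-rich solution disturbs ion gradients, hasn't been tested. Still, we have no successes of our own to set against it. I'd expect blank sections even from an excellent promoter, so I could end up discarding a useful one.

That negative would be uninterpretable. The plasmid should go into potassium gluconate internal solution, made with 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). I'll include a proven reporter of another colour to show which cells received DNA and survived. At each approach I'll halt once resistance climbs 8–10%, and give silent cells 2–5 ms current pulses to evoke spikes before electroporating.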